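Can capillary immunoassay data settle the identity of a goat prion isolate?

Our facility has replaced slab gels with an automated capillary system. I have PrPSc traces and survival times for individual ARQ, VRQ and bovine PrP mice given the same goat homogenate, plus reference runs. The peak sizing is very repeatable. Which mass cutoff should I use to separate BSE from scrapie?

Best answer: No cutoff suffices, because the variation is biological. True goat BSE sometimes yields 21K-type PrPSc, even when another line with identical PrP never shows it. Type each trace against same-line references, then multiply each line's fraction positive by its survival score. Use 1.00 for mean survival of positives under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundreds, and 0.17 from 600. Suspect BSE when VRQ ranks below both ARQ and bovine PrP, and require the traces to agree. Evidence is limited, so verify this with your references.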